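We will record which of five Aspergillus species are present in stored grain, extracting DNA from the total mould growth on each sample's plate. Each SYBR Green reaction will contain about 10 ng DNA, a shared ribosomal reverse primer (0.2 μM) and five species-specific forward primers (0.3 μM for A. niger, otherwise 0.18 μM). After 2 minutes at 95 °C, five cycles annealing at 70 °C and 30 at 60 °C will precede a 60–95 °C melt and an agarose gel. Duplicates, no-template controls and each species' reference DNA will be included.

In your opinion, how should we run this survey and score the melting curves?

Consider a template from a minor species on a mixed plate. It has already competed for growth, so it may enter the tube outnumbered tenfold or a hundredfold. Its forward primer is its own, but every round of copying also requires the shared reverse primer.

Ten nanograms represents roughly 250,000 genomes, or around ten million ribosomal copies. A 20 μL reaction holds about 2 trillion reverse primers, enough for roughly 18 efficient doublings. The dominant species can consume nearly all of them, since its forward primer is at 0.18 or 0.3 μM against 0.2 μM reverse. Accumulated product also ties up polymerase. The minor template therefore stalls when the dominant one does, and gains little from the remaining cycles. The 70 °C cycles improve specificity but reserve nothing for it.

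During the melt, its small share of product gives a shoulder or no visible peak, and dye redistribution can further favour the higher-melting product. The gel examines the same depleted reaction. Single-species references never face this competition, so they will look fine. Mixed, uneven growth is ordinary in stored grain, making missed species likely.

The survey should therefore use five separate reactions per extract, each with one forward primer and the reverse primer. Score presence when the peak matches that species' reference melting temperature and band size, with clean blanks and no cross-reaction from the other references. Use the multiplex for negatives only if reciprocal 1:10, 1:100 and 1:1,000 mixtures establish adequate sensitivity. Otherwise, its peaks indicate presence, while missing peaks remain unresolved.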